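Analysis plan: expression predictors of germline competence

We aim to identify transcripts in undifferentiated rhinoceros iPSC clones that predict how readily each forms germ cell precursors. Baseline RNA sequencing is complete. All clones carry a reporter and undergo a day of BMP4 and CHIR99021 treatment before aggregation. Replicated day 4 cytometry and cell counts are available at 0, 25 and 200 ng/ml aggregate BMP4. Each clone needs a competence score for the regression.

We will score each clone at its own best dose, including zero. After BMP4 and WNT priming, extra BMP4 can inhibit this BMP-dependent fate. Scoring only 200 ng/ml, or subtracting zero as background, could therefore rank an excellent clone last and distort every association.

Gates will come from undifferentiated and reporter-free samples. We will select doses by positive percentage and positive cells per aggregate, then verify germ cell markers. Because evidence for inhibition is sparse, an independent titration will check each choice. Its unsubtracted percentage at the selected dose will enter the regression.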